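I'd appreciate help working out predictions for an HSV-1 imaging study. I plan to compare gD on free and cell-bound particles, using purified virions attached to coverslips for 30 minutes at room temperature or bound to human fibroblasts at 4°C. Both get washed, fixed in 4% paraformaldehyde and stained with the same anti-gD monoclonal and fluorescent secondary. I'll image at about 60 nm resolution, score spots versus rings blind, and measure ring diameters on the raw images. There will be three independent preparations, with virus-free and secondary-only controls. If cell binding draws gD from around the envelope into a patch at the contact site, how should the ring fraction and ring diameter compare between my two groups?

A ring is the projection of a labelled shell, roughly 200 nm across, so 60 nm resolution should reveal its dimmer centre. Gathering gD into a compact patch removes that outline. A patch underneath the virion appears as a central spot, and one at the side as a displaced spot or arc. Diameter behaves differently, because a particle only gets measured if it still has enough gD around its circumference to count as a ring.

The first thing that might not cancel is image quality. Particles on fibroblasts sit above the glass and against more background, which can fill in ring centres and pull opposing intensity peaks inward. Resolution would probably need to deteriorate to roughly 100 nm or worse to turn many rings into spots. That is unlikely on thin cell margins, although smaller diameter biases are plausible, so image there and compare particles of similar brightness.

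Antibody access also differs. A contact patch could be shielded by the membrane or by receptor binding at the epitope, making rearranged particles dim. Hiding the effect would require most of them to vanish from your count, whereas some dimming is likelier. An independent capsid label would reveal any such loss.

Finally, your reference particles are attached to glass at room temperature, while the others bind at 4°C. Cold could slow gD movement and adsorption could disturb it. Under your premise that binding does produce a patch, these should mainly affect the size of the difference, but a 4°C coverslip group is an easy check.

You should expect a lower ring fraction and more spots on cell-bound particles. The remaining rings should be similar in diameter to those on glass, or modestly smaller if partial redistribution pulls gD below the equator. Strongly rearranged particles leave the ring category, so an unchanged ring diameter would not count against your model. Make ring fraction the main readout, and measure fluorescence width across all particles to capture the contraction.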